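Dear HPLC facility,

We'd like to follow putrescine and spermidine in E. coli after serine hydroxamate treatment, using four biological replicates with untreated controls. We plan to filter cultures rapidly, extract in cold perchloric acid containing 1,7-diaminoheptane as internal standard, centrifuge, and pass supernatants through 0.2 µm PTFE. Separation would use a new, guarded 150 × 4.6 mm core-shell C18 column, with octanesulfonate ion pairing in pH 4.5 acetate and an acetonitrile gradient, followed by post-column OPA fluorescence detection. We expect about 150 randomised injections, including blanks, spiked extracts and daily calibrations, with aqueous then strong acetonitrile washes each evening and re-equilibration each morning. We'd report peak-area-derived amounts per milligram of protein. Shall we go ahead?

Putrescine and spermidine are small, strongly charged and lack a useful chromophore, so the method must supply both retention and detection. At pH 4.5 they are protonated and pair well with octanesulfonate, and both have primary amines that react with OPA. Derivatising after the column fixes the reaction time, so the instability of OPA products is not a concern across a long queue.

Interference deserves consideration because serine hydroxamate and cellular amino acids can also react with OPA. They carry much less positive charge under these conditions and should elute well before the polyamines. Rapid filtration removes most of the medium, while cold perchloric acid stops metabolism and releases polyamines bound to nucleic acids. Diaminoheptane tracks subsequent handling losses, and spiked extracts would expose poor recovery through the PTFE or matrix effects on the signal.

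Column stability is the other plausible concern. The alkaline OPA reagent enters downstream and never touches the silica, and small acidic injections are a modest burden for a buffered, guarded column over about 150 runs. Washing with aqueous solvent first avoids precipitating salts in acetonitrile. The strong wash will strip some ion-pairing reagent, which can be slow to reload, but morning re-equilibration is already included. Daily calibration would reveal shifted retention, and randomisation keeps residual drift from lining up with treatment.

Normalising to protein is also reasonable. Serine hydroxamate arrests translation, so treated and control cultures will diverge in biomass, and the denominator accounts for how much material was harvested. The result describes polyamine content relative to protein, which is what the report would state.

No identified risk justifies altering the method, and the work should go ahead as planned. Confidence is fairly high, since the likeliest problems would show up in the blanks, spikes and calibrations already scheduled.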